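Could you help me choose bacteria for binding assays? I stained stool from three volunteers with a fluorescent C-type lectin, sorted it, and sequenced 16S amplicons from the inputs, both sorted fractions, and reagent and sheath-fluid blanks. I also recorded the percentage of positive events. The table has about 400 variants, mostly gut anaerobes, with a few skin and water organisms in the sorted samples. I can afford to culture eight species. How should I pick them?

Most people would first delete everything missing from the inputs. That keeps scores stable, but it can remove real binders. Sorting concentrates cells too rare to detect beforehand, and even an intact contaminant may be collected because it binds. Divide your eight places between two lists.

For the first, take variants detected in all inputs and above 0.1% in at least two. Rank them by the donor mean of f × p / u, where f is the proportion of positive events, p is abundance in the positive fraction, and u is input abundance.

For the second, take variants undetected in the inputs that recur in positive fractions, ideally all three. Leave these unscored. Demote any with similar levels in blanks or in negative fractions of matched cell number, but keep skin and water organisms that pass.

Stain pure cultures at your sorting concentration and across a titration, with unstained and any antibody-only controls. Accept binding only if both a competing sugar and 10 mM EGTA reduce it. Whether a second-list binder came from your volunteers needs separate evidence, such as qPCR on the stool.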